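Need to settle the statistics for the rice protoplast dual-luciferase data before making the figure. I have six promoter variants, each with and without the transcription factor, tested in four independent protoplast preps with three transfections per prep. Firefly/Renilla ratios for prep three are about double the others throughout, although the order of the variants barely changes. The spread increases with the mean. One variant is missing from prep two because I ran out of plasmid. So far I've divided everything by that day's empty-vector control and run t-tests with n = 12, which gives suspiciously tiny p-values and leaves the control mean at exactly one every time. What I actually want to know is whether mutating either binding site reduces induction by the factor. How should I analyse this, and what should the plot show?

Analyse the log-transformed firefly/Renilla ratios with prep as a block, and test the variant by factor interaction. That asks directly whether a mutation changes fold induction.

Your p-values are too small because transfections from one prep aren't independent biological replicates, so n is four. Dividing by the control also hides its variability if you then test against a column of ones.

- Take log2 of each raw ratio and average the three transfections, giving one value per prep, variant and treatment. Logs deal with the growing spread and turn prep three's doubling into a simple offset, so keep that prep.
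- Within each prep, subtract the value without factor from the value with factor for each variant. This is its log2 induction.
- Fit those values with variant and prep as predictors. In R, that's lm(log2_induction ~ variant + prep), with both coded as factors. Differences between variants here are the interaction you want.
- Compare each binding-site mutant with wild type using Dunnett's test, for example through emmeans, or use Holm correction for a few planned comparisons.
- Leave the missing value empty. The model copes, and that variant simply has n = 3. In Prism, use the mixed-effects option, since ordinary repeated-measures ANOVA needs complete data.

Back-transform the differences and their 95% confidence intervals for reporting. A difference of minus one means the mutant has half the wild-type fold induction. A wide interval spanning zero is inconclusive, and doesn't show that the site is dispensable. If you have a double mutant, compare it with each single, since redundant sites can mask each other.

For the main panel, plot fold induction by variant on a log2 axis, with one point per prep, coloured by prep, plus the geometric mean, its confidence interval and a reference line at one. Add a second panel showing the ratios with and without factor, because a mutation can lower fold induction by raising basal activity. State in the legend that each point averages three transfections.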